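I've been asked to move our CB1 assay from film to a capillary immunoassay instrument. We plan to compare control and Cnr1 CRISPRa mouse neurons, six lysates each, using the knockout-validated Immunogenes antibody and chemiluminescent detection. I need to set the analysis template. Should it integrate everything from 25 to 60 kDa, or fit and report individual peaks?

The wide window would be easier to automate, but it returns one number for several species. Whenever the plentiful species is inert, such a number mostly reports its inertness. I'm reminded of nanocrystal drug suspensions, whose mean particle size can look stable while sparse needles grow, probably at the expense of the smallest crystals.

For me, a large peak would be the bulk particles and a minor peak the needles. The window could shrink a severalfold response to something marginal, and I might blame the virus or the new instrument.

On ordinary blots with this antibody, activation can bring the faint 45 kDa band up two- to fivefold with next to no change in the dominant 33 kDa band. The knockout test doesn't guarantee that both will rise. Still, labs don't all agree, and apparent masses can shift in capillaries, so I can't assume which peak is which.

I'll fit individual peaks. First I'll run a dilution series to find the linear range of each, then compare pilot lysates on both platforms, calculating a normalised fold change for every peak. I'll confirm any responsive peak in independent cultures before fixing it as the primary readout, and keep the others in the report.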